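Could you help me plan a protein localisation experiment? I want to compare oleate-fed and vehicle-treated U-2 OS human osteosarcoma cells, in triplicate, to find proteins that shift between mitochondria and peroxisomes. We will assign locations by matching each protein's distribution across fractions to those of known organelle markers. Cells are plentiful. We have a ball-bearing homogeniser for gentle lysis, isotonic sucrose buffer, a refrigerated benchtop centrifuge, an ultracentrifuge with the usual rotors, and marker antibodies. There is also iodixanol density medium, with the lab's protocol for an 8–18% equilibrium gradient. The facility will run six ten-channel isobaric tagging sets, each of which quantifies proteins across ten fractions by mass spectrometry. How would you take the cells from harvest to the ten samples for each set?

The natural choice is your established iodixanol gradient, so the first question is whether it would give mitochondria and peroxisomes different profiles. A protein moving between two organelles is invisible if they occupy the same fractions.

In isotonic sucrose, 18% iodixanol has a density of roughly 1.12 g/ml. From general knowledge of these organelles, mitochondria band near 1.14 in this medium and peroxisomes are denser still. The exact values vary with cell type, and the gradient reshapes during spinning, but both risk collecting together at the bottom. You could get a handsome map of the lighter membranes while losing the one distinction you need.

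A denser gradient might work, but would need developing. Oleate also produces lipid droplets, which can cling to both organelles and change their buoyancy. Differential pelleting depends strongly on size instead, and mitochondria generally sediment earlier than the smaller peroxisomes, although how clearly this resolves the pair differs between labs. Its pellets are impure, but that objection falls away because profile matching only needs reproducibly different distributions. Peroxisome leakage is another possibility, though your gentle homogeniser and isotonic buffer limit it, and pellets need no washing.

I would therefore use differential centrifugation. Harvest each oleate and vehicle pair together, wash, and homogenise in cold sucrose buffer with protease inhibitors. Clear unbroken cells at 200 g for five minutes. Spin the successive supernatants at 1,000, 3,000 and 5,000 g for ten minutes each, then 9,000, 12,000 and 15,000 g for fifteen minutes each, 30,000 g for twenty, and 80,000 and 120,000 g for forty-five each. These nine pellets and the final supernatant, including its floating fat, are your ten samples. Precipitate the protein to remove lipid, then digest and label equal amounts. Give each replicate of each condition one set, and assign locations against that set's own markers.

I am fairly confident this will resolve the pair, though the best speeds depend on your cells. Before submitting, blot one pilot series from each condition for mitochondrial and peroxisomal markers, and adjust the middle spins until their profiles clearly differ in both.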